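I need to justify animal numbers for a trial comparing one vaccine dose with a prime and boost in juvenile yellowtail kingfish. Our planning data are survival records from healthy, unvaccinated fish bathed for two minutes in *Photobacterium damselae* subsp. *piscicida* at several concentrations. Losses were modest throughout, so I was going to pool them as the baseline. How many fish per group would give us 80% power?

Fix the challenge before calculating numbers. Brief baths kill intact kingfish infrequently and inconsistently, even at 10⁷ CFU/mL, so that baseline would demand many fish and remain unreliable. Seek approval for a 1–2 mm tail cut under anesthesia immediately before immersion, which lets bacteria enter and makes mortality rise with concentration. Support for this is slim, so pilot 10⁴–10⁷ CFU/mL, aiming for 60–80% control mortality. Base your power calculation on that rate and the smallest worthwhile booster benefit. Marked groups can share tanks, because spread to uninjured fish is rare.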